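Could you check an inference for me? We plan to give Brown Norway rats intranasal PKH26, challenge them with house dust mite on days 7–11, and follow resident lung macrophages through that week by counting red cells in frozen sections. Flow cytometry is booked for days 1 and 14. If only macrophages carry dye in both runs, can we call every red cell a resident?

Your two flow runs sit on either side of the disturbance you care about. Anything that arises during a response and is then cleared can escape both. Rat stem cells that build kidneys in mouse embryos are missed in a similar way: the embryos richest in rat cells die early, so late collection finds no successes.

What could vanish here is a second labeled population. In mite-challenged mice, dendritic cells turn PKH26-positive temporarily, possibly by eating labeled cells, while monocytes and granulocytes stay negative. If rats do likewise, your sections will overcount residents despite two clean checks.

To find out, harvest three or four labeled, challenged rats on day 8 and again on day 11 or 12, with labeled saline controls and a challenged, dye-free animal. Separate dendritic cells from macrophages with rat-validated markers before viewing PKH26. Measure starting labeling in interstitial as well as alveolar macrophages, since dye in both needn't mean failure. If dendritic cells turn positive, add stains that exclude them from your section counts.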